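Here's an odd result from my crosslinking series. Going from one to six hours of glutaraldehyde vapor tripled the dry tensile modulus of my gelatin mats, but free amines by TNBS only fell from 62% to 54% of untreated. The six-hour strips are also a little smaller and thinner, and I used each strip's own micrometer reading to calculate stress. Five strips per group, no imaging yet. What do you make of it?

My best bet is that much of the gain comes from the mat compacting and its fibers fusing, with a smaller contribution from crosslinking within the fibers. Vapor from aqueous glutaraldehyde carries water, which softens gelatin, so longer exposure lets the fibers shrink and weld where they cross. Welded junctions can stiffen a mat considerably while consuming few amines.

Compaction also affects your calculation, because the same material in a smaller cross section gives a higher stress at the same load. That probably isn't the whole story, though. A strip 20% thinner gains only 25% in apparent modulus, and tripling would need a third of the original area.

The TNBS result is less contradictory than it looks. The fraction of amines consumed rose from 38% to 46%, about a fifth more, and the assay can't distinguish a bridge from glutaraldehyde attached at one end. Dry gelatin is also glassy, so its stiffness depends more on structure and moisture than on crosslink density.

Start with the data you have. Take the slope of force against strain, divide it by strip width, and then divide by mass per unit area, using offcuts if necessary. This gives a specific modulus without the micrometer, which squashes porous mats anyway. If the difference mostly disappears, it was densification. If it persists, the network really is stiffer. Then take SEM images of untreated, one-hour and six-hour mats, looking for merged junctions and smaller pores.

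For the next run, add a control held over water alone for the same times, checking it early because it may fuse faster. Stiffening there would show that moisture can do this without any crosslinking. Condition all strips together for 24 to 48 hours at fixed humidity before testing, since unequal moisture is the other plausible contributor.

If you want crosslinking with less fusion, hold the mats in frames to limit shrinkage and try glutaraldehyde in ethanol. For thin mats, around 10 µm, another option is to spin onto about 175 µm of polyvinylpyrrolidone (PVP) fibers and vapor-crosslink the stack for about 90 minutes. The PVP collapses into a film, apparently taking up moisture and sparing the gelatin. The benefit is uncertain, especially at longer exposures, so compare with an unbacked mat by SEM. Dissolve the backing in water and test those strips wet, or you'll be measuring the PVP too.

To compare the crosslinking itself, swelling and mass loss in PBS at 37 °C will tell you more than dry modulus.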